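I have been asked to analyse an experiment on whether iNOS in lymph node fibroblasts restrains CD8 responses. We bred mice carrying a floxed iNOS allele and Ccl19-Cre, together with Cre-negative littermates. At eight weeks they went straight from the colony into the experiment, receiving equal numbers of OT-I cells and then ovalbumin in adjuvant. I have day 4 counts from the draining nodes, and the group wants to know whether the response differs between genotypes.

Could these counts mislead me? I would worry if these were iNOS-deficient hosts that had been irradiated and given marrow. Their inflamed nodes can fail to trap circulating lymphocytes, so poor recruitment passes for poor expansion. That problem comes from irradiation combined with the deficiency, and intact knockouts swell normally. Our deletion was made by breeding, and the mice came directly from the colony, so none was irradiated. I will compare log OT-I counts between the littermate groups as usual and report the fold difference with its confidence interval.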